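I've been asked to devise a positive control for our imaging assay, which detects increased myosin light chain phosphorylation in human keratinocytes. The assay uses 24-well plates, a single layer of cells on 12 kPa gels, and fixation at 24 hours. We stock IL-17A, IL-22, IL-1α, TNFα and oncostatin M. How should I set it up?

I'd be borrowing a known response, and those can reverse when different structures carry the signal in the new setting. These cytokines raise myosin phosphorylation in monolayers, even soft-gel ones, but lower it in stratified epidermis, perhaps because upper cells rely on junctions that inflammation weakens. Junction disruption and nuclear YAP occur either way, so wouldn't warn me.

That reversal needs stratified tissue, though. Our assay is itself a monolayer, and 12 kPa lies within the 0.5–50 kPa range where the increase holds.

I'll use the standard mixture, with all five cytokines at 10 ng/mL for 24 hours, beside vehicle wells. I'll stain them together, subtract background, and expect a treated/control ratio above one.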